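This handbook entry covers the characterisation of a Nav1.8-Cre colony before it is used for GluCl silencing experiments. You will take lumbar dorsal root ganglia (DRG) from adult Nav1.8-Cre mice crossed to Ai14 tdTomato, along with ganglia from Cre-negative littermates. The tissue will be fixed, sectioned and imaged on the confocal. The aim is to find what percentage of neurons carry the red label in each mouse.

Count these neurons by ordinary fluorescence. Counting becomes difficult in fixed DRG when the target is the tag on Cre-dependent GluCl, delivered by two intrathecal AAV9 vectors with a short CAG promoter. That tag immunostains weakly, and RNAscope for its mRNA is the fallback when positive neurons do not separate from uninjected tissue. The label here is Ai14 tdTomato, an abundant reporter that is easy to see directly.

1. Fix, cryoprotect and section all ganglia in the same way, keeping them away from light. Consistent handling makes the animals comparable.
2. Choose regularly spaced sections through each ganglion, far enough apart that no neuron appears twice. This spreads the sample across the tissue and prevents double counting.
3. Stain for a general neuronal marker, such as NeuN, in a channel well away from red, and add DAPI. The denominator must include neurons that lack the reporter.
4. Image native tdTomato with the same settings throughout, avoiding saturation. Include the Cre-negative littermates, which show the background in this channel.
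5. Outline neuronal profiles containing a nucleus while the red channel is hidden. This stops bright cells from drawing your attention and inflating the percentage.
6. Set one threshold above the littermate background and apply it to every outline. Judge the cell body itself, since labelled axons can run beside unlabelled neurons.
7. Divide red neurons by all neurons scored and multiply by 100. Calculate one value per mouse, because sections from the same animal are not independent replicates.

The result describes Cre recombination in the colony, and viral expression will need its own measurement when injections begin. For this job, use native tdTomato fluorescence and report the percentage for each mouse.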